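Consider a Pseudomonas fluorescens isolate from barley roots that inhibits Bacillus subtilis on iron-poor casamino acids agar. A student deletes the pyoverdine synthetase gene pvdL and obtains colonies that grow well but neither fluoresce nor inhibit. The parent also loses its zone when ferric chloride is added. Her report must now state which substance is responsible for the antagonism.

Test purified pyoverdine on the original lawn and agar, at concentrations bracketing what the isolate produces. Verify purity by HPLC, and include iron-loaded pyoverdine and solvent controls. This is necessary because deletion and iron disable the same pathway, on which another antimicrobial may depend. Then measure pigment and activity in other low-iron media and inactive mutants, comparing extracts on one agar. Abundant pigment without activity suggests that pyoverdine is insufficient. Name it only if realistic doses reproduce the zone and activity accompanies it through purification. Otherwise, report the inhibitor as unidentified.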